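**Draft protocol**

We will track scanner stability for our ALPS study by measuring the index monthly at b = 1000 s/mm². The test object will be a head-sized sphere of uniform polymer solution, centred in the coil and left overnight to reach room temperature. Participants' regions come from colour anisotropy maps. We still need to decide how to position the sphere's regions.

**Comments**

Borrowing a routine placement can bring along unseen contributions that raise a score, rather as forgetting a picture can earn credit for rejecting its lookalike. In brain tissue, left–right crossing fibres inflate ALPS while leaving voxels blue or green. That needs oriented structures, however, and a uniform solution has none. Diffusion is equal in all directions, so ordinary placement will serve.

1. Take typical region coordinates from a participant's ordinary colour map.
2. Copy the four regions to the same scanner positions within the sphere, and reuse them monthly.
3. Expect an index near 1, and investigate sustained drift as an instrument or processing problem.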